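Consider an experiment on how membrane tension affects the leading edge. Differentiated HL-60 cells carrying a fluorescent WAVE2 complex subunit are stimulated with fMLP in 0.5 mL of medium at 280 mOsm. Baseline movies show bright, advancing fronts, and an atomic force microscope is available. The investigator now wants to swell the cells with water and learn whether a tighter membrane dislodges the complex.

The usual first move is to add an equal volume of water and assume that tension rises accordingly. However, these cells buffer moderate shocks. Expect tether force and polarity to persist at 140 mOsm, whereas 70 mOsm should roughly double tension and collapse polarity. Evidence is limited and laboratories disagree, so establish the dose yourself.

Pilot several targets C, adding water equal to V(C₀/C − 1), where V and C₀ are the starting volume and osmolarity. Here, 70 mOsm requires 1.5 mL. Hold fMLP constant, and treat surviving fronts as a sign of continued buffering.

Pull tethers from the same cells before and about five minutes after dilution. Apply a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, retract 10 µm, and hold until breakage. Discard multistep traces and tethers lasting over 15 seconds. The force step F gives apparent tension T = F²/(8π²B), with bending rigidity B ≈ 2.7 × 10⁻¹⁹ J.

Study WAVE2 at the mildest dose that reproducibly raises force, and confirm any displacement using substrate stretch.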